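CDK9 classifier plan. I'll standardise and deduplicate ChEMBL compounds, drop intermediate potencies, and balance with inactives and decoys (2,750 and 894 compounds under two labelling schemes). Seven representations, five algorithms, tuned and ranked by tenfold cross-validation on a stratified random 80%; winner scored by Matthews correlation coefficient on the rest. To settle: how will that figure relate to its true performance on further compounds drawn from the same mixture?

The held-out coefficient should be an essentially unbiased estimate of performance on further compounds from the same mixture, about as likely to be slightly low as slightly high.

Could a lucky split mislead me? The test sets will contain about 550 and 179 compounds. For balanced classes and a coefficient near 0.7, the standard errors are roughly 0.03 and 0.05, giving 95% margins of about 0.06 and 0.10. That is too little to make a poor classifier look good, although small differences between the two labelling schemes will mean little.

Choosing the best of 35 combinations does flatter the winning cross-validation score, but the reserved 20% plays no part in tuning or selection and does not inherit that optimism. Close analogues will fall on both sides of the split, as they would in further draws from this mixture, so random splitting suits the question. I'll score the winner once and report its coefficient with a bootstrap interval.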